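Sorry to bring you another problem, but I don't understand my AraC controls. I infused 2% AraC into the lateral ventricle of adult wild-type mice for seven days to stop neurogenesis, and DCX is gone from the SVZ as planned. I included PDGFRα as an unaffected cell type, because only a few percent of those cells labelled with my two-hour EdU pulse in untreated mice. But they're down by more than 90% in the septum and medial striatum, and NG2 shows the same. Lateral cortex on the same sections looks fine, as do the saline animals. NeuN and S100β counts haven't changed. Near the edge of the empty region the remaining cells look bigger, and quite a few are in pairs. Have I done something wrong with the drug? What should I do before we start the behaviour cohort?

Your drug has almost certainly worked properly, and it has killed the OPCs too. PDGFRα/NG2 cells are the main dividing population outside the neurogenic niches, so they aren't an unaffected control for AraC.

A two-hour EdU pulse only catches cells in S phase at that moment, whereas the pump catches every cell that attempts it over seven days. OPCs also maintain their density by dividing when a neighbour disappears, so each death probably draws more cells into cycle and into the drug's reach. The large, paired cells at the edge fit that replacement response, and the spared cortex fits limited diffusion from the ventricle. Marker downregulation is much less likely with both markers gone, and normal NeuN and S100β argue against general toxicity.

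To confirm it, stain spare sections for PDGFRα, Olig2, CC1 and Ki67. Expect loss of Olig2-positive, CC1-negative cells, with Ki67 at the border. Add Iba1 and GFAP to check for inflammation, and examine the corpus callosum, hippocampus and hypothalamus, which may also be depleted.

I'd hold the behaviour cohort, because any effect could currently reflect either lost neurogenesis or lost OPCs. First run three or four mice per time point at 0, 1, 2 and 4 weeks after pump removal, counting DCX and PDGFRα. OPCs should refill over a few weeks, but the SVZ also restarts within days and is largely rebuilt in about two weeks, so there may be no clean window. A delay is most useful if your question concerns the missing batch of new neurons. Lowering the dose is unlikely to separate the two populations reliably.

If you need sustained, selective loss of neurogenesis, use GFAP-TK mice with valganciclovir or an inducible genetic approach, and still count OPCs. Focal irradiation also damages them. If you have to stay with AraC, measure OPC density in every behavioural animal, record body weight and locomotion, and describe the treatment as depleting both populations.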